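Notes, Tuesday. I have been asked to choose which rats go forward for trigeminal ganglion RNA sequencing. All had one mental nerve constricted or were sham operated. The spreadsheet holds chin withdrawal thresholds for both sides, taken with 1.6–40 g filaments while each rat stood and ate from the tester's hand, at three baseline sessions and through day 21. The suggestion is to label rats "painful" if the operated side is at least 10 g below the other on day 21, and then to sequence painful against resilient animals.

A gap between two sides of the chin can open because either side moved. In rats tested while feeding, the uninjured threshold can roughly double within three weeks of constriction while the injured one stays put. A rat going from 16 g on both sides to 16 g and 32 g would earn our "painful" label without becoming any more sensitive. I could end up sequencing the wrong contrast.

I'll check the range first. Rats trained to rear and eat average about 16–32 g, so a 15 g kit would have hidden much of this. Ours reaches 40 g, which is right, though I must flag readings with no withdrawal.

Next I'll calculate log10(day 21 threshold/mean baseline) separately for each side. Only rats whose operated side fell beyond the spread in shams will count as hypersensitive. If none did, I'll say that these data cannot supply the two groups.

The drift is known from only one laboratory and its cause is untested, so I'll plot our own uninjured sides before ordering any libraries.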